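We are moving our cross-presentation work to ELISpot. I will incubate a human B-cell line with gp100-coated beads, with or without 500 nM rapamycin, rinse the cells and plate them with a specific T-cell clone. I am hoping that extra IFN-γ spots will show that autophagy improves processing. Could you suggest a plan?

Prepare for fewer spots. Rapamycin can dampen responses despite rinsing and normal viability, uptake and MHC-I. Evidence is limited, so pilot it in ELISpot.

Add wells using minimal gp100 peptide, with drug and vehicle, titrated to match a subsaturating bead response. Peptide skips processing, so losses there reveal general suppression.

For each independent run, calculate drug/vehicle spot ratios, then test ln(bead ratio) − ln(peptide ratio) against zero across runs. Assuming suppression scales both equally, credit processing only with a difference that labelled-bead uptake cannot explain.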